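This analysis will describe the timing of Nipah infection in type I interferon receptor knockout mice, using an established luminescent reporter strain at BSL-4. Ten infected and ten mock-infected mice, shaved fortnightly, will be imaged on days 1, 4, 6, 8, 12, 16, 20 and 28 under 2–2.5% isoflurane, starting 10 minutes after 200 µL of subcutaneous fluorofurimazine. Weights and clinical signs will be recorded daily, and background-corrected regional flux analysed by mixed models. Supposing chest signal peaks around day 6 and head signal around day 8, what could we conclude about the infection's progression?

I first wonder whether the imaging itself could shape the time course. Isoflurane, injections and handling can cool mice and transiently alter breathing and immune responses, and mock-infected animals cannot reveal an interaction with infection. But these are brief sessions at least two days apart, with only four by day 8. To create the pattern, they would have to shift one region's peak by days relative to another's in the same animal. A small effect on weight or overall severity seems much more plausible, so I would not discount the sequence on that basis.

Next I consider what the light represents. It depends on reporter expression, substrate delivery and tissue depth. Fluorofurimazine enters the intact brain poorly, and a head region includes nasal tissue, so head signal need not mean brain infection, and barrier leakage could contribute to any that does come from the brain. Fixed differences in depth or delivery change brightness without moving a region's peak, however. This mainly limits anatomical claims and comparisons of viral load between regions.

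I also ask whether losing the sickest mice could produce an apparent chest decline after day 6. That would require the brightest animals to drop out just then, which the daily records and individual traces would show directly. If the same mice dim in the chest while brightening in the head, that explanation falls away.

I would conclude that reporter activity peaks first in the chest and roughly two days later in the head, consistent with an early respiratory phase followed by greater nasal or nervous system involvement in these knockout mice. The dates are approximate, particularly for the head, since there is no scan between days 8 and 12. That descriptive sequence stands, while assigning the signal to brain would need tissue confirmation, and the order alone does not show that virus travelled there from the lungs.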